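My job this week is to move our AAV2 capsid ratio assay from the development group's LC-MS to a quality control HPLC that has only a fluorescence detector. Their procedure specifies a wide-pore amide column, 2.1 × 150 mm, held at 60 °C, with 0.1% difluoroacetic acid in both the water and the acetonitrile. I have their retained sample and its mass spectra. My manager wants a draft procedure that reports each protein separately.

Changing the detector changes what the column must achieve. The mass spectrometer could tell VP1 from VP2 even when they arrived together. Fluorescence cannot, and on a hot amide-HILIC column weaker retention leaves the two overlapping. If I copy the oven setting, I could report a VP1:VP2 ratio roughly half what a cool run would give, with VP2 wrongly in the lead. A suitability test asking only for three peaks and good precision would pass it.

The draft will therefore specify 25 °C and require VP1/VP2 resolution. I need to confirm that our oven can hold a temperature so close to the room's.

For the gradient, I will begin with loading at 85% acetonitrile, followed by 64.5% down to 58.5% across 21 minutes at 0.1 mL/min. The inherited retention windows must be reset, since cooling delays elution. Analysts should label VP3 first, VP1 second and VP2 last, and separately integrate any bump ahead of VP1, which probably holds modified VP3.

The cool setting has not been widely tested and may not be the optimum. To justify it here, I will run the retained sample at 25, 45 and 60 °C, recording resolution, recovery and carryover. Area moving from VP1 to VP2 with little change in their total will mark the conditions to avoid.

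The worksheet will compute 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ) from areas A and tryptophan counts W. I expect this adjustment to lower VP1:VP2 by about a fifth, and it does nothing for poor separation.

For the cross-check, I will identify proteoforms in development's deconvoluted spectra, total their extracted ion areas by protein, and normalize to 60. Those values can shift with temperature too, so I will call neither set absolute. The last clause will require a pooled VP1 and VP2 result whenever the pair is unresolved and independently unverified.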